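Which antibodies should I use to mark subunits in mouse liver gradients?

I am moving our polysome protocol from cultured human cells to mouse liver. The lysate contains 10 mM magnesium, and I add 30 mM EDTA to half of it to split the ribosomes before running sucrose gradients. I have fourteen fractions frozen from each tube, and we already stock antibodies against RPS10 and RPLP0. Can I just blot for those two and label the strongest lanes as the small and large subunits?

Label the subunits from their rRNA first. In human lysate, 30 mM EDTA appears to strip essentially all RPS10 from the small subunit, so its strongest lanes would lie at the top of the gradient, away from 18S rRNA. RPLP0 also partly leaves the large subunit.

The evidence is limited and mouse liver needs its own check. Extract RNA and protein from every fraction of both gradients, including the loading zone. Find the 18S and 28S peaks separately in each, then blot alongside input. Accept an antibody only if its signal follows the matching rRNA in that condition.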